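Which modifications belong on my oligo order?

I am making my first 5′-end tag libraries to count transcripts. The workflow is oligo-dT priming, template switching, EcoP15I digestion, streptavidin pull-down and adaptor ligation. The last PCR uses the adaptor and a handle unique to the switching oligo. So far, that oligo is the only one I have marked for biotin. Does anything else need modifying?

Yes, your oligo-dT needs 5′ biotin-TEG too, so specify it for both. Left bare, that primer can end up in unwanted library products, and the added group curbs their formation. You will pull down poly(A) ends as a result, but beads are only your first selection. Exponential amplification requires the unique handle, which those ends lack. This reasoning would fail with a shared handle or selection by capture alone. The improvement has little published support and is unquantified, so search both orientations of your raw pilot reads for the primer.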